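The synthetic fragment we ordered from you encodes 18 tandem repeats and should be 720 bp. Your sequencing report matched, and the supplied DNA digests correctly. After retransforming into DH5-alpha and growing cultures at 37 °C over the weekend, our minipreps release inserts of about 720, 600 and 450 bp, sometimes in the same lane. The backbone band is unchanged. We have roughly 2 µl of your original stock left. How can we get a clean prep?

Retransform your original stock into a repeat-tolerant strain such as NEB Stable or Stbl3, and grow everything at 30 °C. The smaller inserts almost certainly arose through loss of repeats in the bacteria. This can happen by replication slippage even in recA-deficient DH5-alpha, and a weekend of growth gives deletions time to take over.

Dilute 0.5 µl of the stock in 5 µl of TE, transform 1 µl, and freeze the rest. Pick eight to twelve colonies, favouring smaller ones, into 3 to 5 ml of LB with fresh antibiotic. Harvest after about 16 to 20 hours, before prolonged saturation, and make glycerol stocks at the same time.

Digest each prep alongside a little of the original, if you can spare it, and run a 1.5 to 2% gel. Load generously to reveal faint deletion bands, and avoid screening by PCR, which creates its own ladders on repeats. Sequence a clone showing only the 720 bp insert, since losing one repeat is easy to miss. For larger preps, start from a fresh colony and digest every batch.

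If all the clones are mixed, try room temperature growth or move the insert into a low-copy vector with no promoter reading into it. Should the stock run out, gel-purify the 720 bp band from your current preps and reclone it.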